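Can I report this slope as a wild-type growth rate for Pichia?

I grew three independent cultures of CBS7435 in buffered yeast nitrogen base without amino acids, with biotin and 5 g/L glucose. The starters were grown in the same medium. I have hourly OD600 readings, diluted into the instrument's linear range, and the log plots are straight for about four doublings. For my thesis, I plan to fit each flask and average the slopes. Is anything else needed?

Your plan is fine. The thing to check with a Pichia "wild type" in this medium is which strain it really is. X-33 is sold under that description, but it has a faulty His4 (C557G) and over 70 other mutations inherited from GS115. It grows slowly without histidine, so anyone measuring its maximum rate has to supplement both the starter and the main culture.

You used CBS7435, also called Y-11430. That is the unmutagenized ancestor, with an intact HIS4 gene, and it is the appropriate wild-type reference. You have no reason to add histidine or repeat the cultures.

Subtract the medium blank, correct for dilution, and regress ln(OD600) on time in hours for each flask. Use only the straight stretch, excluding any lag and the slowdown at the end. Each slope is µ in reciprocal hours, and the doubling time is ln(2)/µ. Report the mean and standard deviation of the three slopes, along with the strain, medium, temperature and fitting window. You can call that the wild-type maximum under those conditions.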